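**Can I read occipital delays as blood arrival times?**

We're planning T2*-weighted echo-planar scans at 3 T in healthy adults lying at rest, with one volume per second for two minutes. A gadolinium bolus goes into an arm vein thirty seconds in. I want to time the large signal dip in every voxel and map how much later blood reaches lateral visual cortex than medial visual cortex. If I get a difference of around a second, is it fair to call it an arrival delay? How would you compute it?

**Best answer**

Yes, that is an arrival delay, and standard bolus tracking will give it to you.

Timing maps become ambiguous when they come from spontaneous BOLD fluctuations. Those follow neural activity through a vascular response whose timing varies by region, and in healthy visual cortex such differences can produce much of the resting lag pattern without anything traveling. Labs differ in their results on this, so people using spontaneous BOLD should check their lags against a synchronous visual task in the same participants.

You are injecting gadolinium. Your dip comes from tracer physically reaching the voxel, and it is far larger than spontaneous fluctuations. Its onset does not wait for vessels to respond to neurons. Whichever mechanism dominates resting BOLD lags, your measurement means the same thing.

The ordinary processing goes like this:

1. Discard the first few volumes, before the signal reaches steady state. Correct for motion and slice acquisition time.
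2. Average the remaining pre-bolus volumes to get each voxel's baseline, S0.
3. Convert the signal to a relaxation rate change, ΔR2*(t) = −ln[S(t)/S0]/TE, where TE is the echo time. This is approximately proportional to tracer concentration.
4. Choose an arterial reference from voxels with early, tall, narrow curves near a major artery, such as the posterior cerebral artery.
5. Fit a gamma-variate curve to the first pass in the reference and in each tissue voxel, leaving out the recirculation bump. The fitted onset is the arrival time, and fitting lets you estimate it between samples.
6. Subtract the arterial onset from each tissue onset. This removes the shared journey from the arm to the head.
7. Take the median delay in your medial and lateral regions for each person, then summarize the paired differences across the group.

If lateral cortex comes out a second later, report that blood arrives there a second later.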